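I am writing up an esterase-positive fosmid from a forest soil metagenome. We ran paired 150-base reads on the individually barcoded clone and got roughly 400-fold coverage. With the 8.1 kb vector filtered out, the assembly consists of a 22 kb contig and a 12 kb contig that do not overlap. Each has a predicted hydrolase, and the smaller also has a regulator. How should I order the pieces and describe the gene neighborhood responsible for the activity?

Restreak the clone and sequence it with long reads, keeping the vector in the assembly, before you describe any shared neighborhood. You may have a circle running vector, first insert, vector, second insert. Your present reads would merge those vector copies, and filtering would erase the clue. Although 34 kb looks like one normal insert, adding two backbones gives 50.2 kb, inside lambda's packaging range of about 38 to 52 kb.

Accept a map only when reads traverse every backbone completely and reach unique sequence at both ends. Verify it with an enzyme that has one site per backbone and none elsewhere. An ordinary clone should give one fragment near 42 kb, whereas a double construct should give two totaling about 50 kb.

A join free of vector lets you order the contigs as one locus. If backbones separate them, assign taxonomy to each independently and inspect the edge genes for truncation. Subclone both hydrolases to learn which is active. Meanwhile, report the gene order within each contig and state that their linkage in the soil DNA is unknown.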